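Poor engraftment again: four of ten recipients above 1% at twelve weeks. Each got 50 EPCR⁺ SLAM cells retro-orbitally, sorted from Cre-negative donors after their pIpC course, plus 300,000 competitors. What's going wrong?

My first suspect is the pIpC, if you harvested within a couple of weeks of the last dose. Cre-negative donors still get the full interferon response. Fifty healthy EPCR⁺ SLAM cells should engraft nearly every recipient against 300,000 whole marrow competitors.

1. The donors may not have recovered. Interferon drives HSCs into cycle, reducing engraftment, and raises Sca-1 on progenitors. EPCR helps with purity but cannot guarantee function. Wait at least four weeks after the last dose, and check your pIpC product, since high molecular weight preparations can be much more potent.

2. The cells may not be reaching the circulation. Sort into medium with 2% serum in a low-binding tube already containing the competitors, make enough for two extra mice, and avoid spinning afterward. Keep it cold, remix before each draw, and inject 100 µL slowly with a fixed-needle insulin syringe, noting any reflux or swelling.

3. The sort may be delivering fewer HSCs than it reports. Use a 100 µm nozzle and a viability dye, gate tightly on EPCR-bright cells, and check recovery by counting a test sort under the microscope.

4. The recipients may be underconditioned or rejecting the graft. Confirm that donors are fully backcrossed, avoid male cells into females, and check irradiation, typically 10 to 11 Gy split for C57BL/6.

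Your existing bleeds are the quickest way to separate these. Four strong multilineage grafts and six blanks point to injection, or rejection if failures follow donor or sex. Uniformly low or fading chimerism points to cell quality. Substantial host myeloid recovery, if your markers distinguish host from competitor, implicates irradiation.

Next time, compare rested pIpC donors with untreated littermates, using five recipients each, and add a group given 300,000 unsorted donor cells plus competitors, which should give roughly 50% chimerism. If only that group works, focus on sorting and handling, and use 150 to 200 HSCs meanwhile.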